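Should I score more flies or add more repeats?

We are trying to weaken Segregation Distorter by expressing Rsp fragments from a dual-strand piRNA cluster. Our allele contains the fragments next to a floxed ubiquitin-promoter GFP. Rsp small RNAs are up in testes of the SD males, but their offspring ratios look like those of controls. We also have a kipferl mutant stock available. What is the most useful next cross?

Results like yours can arise either because the extra RNAs are insufficient or because they are inactive. A strong promoter within a cluster may alter transcript handling, and sequencing counts the products whether or not they function. Scoring more flies cannot separate these explanations.

Make your next cross to Cre. Collect GFP-negative chromosomes, remove Cre by outcrossing, and use PCR to establish that GFP has left and Rsp has stayed. Assay parental, GFP-positive, and excised chromosomes in the same background, with ten or more males apiece and fresh small RNA libraries. Calculate D/(D + wN) from each male's SD (D) and non-SD (N) offspring, taking w as the SD to non-SD ratio from heterozygous females.

Your kipferl stock may supply a second test by raising native Rsp RNAs. First demonstrate a small RNA rise in replicate testis libraries from the genotype being scored. The mutation affects other repeats, so it cannot settle things alone.

If only the excised allele suppresses drive and that second test agrees, the cassette probably concealed the effect. Such interference is thinly documented, but checking is cheap.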